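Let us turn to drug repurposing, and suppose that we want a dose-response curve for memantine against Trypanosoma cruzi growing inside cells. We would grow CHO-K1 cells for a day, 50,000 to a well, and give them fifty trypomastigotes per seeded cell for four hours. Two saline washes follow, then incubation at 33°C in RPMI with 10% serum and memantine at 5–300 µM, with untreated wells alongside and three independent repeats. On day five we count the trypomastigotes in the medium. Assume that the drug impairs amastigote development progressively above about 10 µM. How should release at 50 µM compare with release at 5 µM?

Trypomastigotes do not divide. Those that enter a cell become amastigotes, multiply in the cytoplasm for several days, and then turn back into trypomastigotes, which escape when the cell ruptures. What we count on day five is therefore the yield of that intracellular cycle. Because we add memantine only after infection and washing, all wells begin with about the same parasite burden, and any stragglers left by the washes contribute a small background throughout.

At 5 µM we are below the assumed threshold, so development should proceed much as it does without drug. At 50 µM we are about fivefold above it, and fewer amastigotes will complete their development in time to be released.

We might wonder whether the drug could also lower the count by harming the host cells. Memantine is a lipophilic amine that accumulates in acidic compartments, and toxicity deserves a viability check at the top of our range, in the hundreds of micromolar. At 50 µM, however, substantial loss of CHO cells is unlikely, and mild stress would tend to push the count in the same direction as the effect on the parasite.

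We should thus find fewer trypomastigotes at 50 µM than at 5 µM, with the latter close to the untreated value. The size of the drop depends on the steepness of the curve, which we obtain by expressing each count as a percentage of its own repeat's untreated wells.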